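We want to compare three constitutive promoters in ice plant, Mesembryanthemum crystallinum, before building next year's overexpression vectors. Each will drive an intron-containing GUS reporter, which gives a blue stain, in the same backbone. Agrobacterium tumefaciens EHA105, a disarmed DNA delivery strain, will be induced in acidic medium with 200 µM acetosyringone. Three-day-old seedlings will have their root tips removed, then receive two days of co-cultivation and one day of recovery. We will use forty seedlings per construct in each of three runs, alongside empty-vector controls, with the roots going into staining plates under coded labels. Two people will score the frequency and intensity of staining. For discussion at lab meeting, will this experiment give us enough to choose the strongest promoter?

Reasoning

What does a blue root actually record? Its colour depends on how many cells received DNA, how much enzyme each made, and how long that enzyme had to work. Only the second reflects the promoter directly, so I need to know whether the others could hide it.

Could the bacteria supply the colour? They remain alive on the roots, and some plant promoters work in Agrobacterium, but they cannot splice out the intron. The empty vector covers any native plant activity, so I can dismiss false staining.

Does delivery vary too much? Forty seedlings in three runs should cope with ordinary scatter, provided that the scored organ expresses the reporter at all. The plan has no positive control for that, so blank roots could mean either weak promoters or failed delivery.

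Wounded roots seem a sensible place to look, and I could not predict otherwise from the protocol. It took experiment to show that EHA105 expression appears chiefly in the cotyledons of young seedlings, with no visible GUS in their roots. Cutting the tip improves transformation without determining where it shows. That knowledge rests on limited evidence, and the mechanism has not been established.

My answer for lab meeting is that the experiment will probably give unstained roots for every construct. Compare the promoters in cotyledons, with the same infection and coded scoring. First stain a few intact infected seedlings to verify the expressing organ, and then keep staining times equal and short enough to avoid saturation. I think this has a good chance of revealing large promoter differences, though small ones may remain unresolved.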